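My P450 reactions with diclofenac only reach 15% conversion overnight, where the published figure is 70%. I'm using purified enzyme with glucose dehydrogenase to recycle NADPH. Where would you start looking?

I'd first check how much active P450 you're adding. Published loadings usually come from a reduced CO difference spectrum, whereas Bradford or A280 also counts heme-free and inactive protein. Measure A450 minus A490 (91 per mM per cm) and dose on that. If heme content is low, re-express with 0.5 mM 5-aminolevulinic acid. A large 420 nm peak suggests damaged enzyme and calls for a fresh prep.

Next come oxygen and pH. A full, closed tube runs short of oxygen, so shake in a vessel filled to 10 to 20% with a breathable seal. Glucose oxidation produces acid, so check the final pH and use 100 to 200 mM phosphate if it has dropped. Uncoupling can also generate enough peroxide to kill the enzyme, which about 1,000 U/mL catalase helps prevent.

To separate the remaining possibilities, sample at 15 minutes, 1 hour, 4 hours and overnight. If the reaction stalls, split it and add fresh P450 to one portion, and dehydrogenase, glucose and NADP+ to another. Whichever restarts identifies what failed. For dying P450, try 25 °C and staged additions.

If it's slow from the outset, compare your variant, redox partner ratio, cosolvent and diclofenac concentration with the paper, then run a known good substrate with excess NADPH to test the enzyme itself.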